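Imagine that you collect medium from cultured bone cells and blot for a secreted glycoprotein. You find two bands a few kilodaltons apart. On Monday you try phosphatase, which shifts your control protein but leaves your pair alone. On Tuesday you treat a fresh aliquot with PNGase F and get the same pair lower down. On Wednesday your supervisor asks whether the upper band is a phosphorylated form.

Your answer should be, "I can't tell until I combine them." Even a working phosphatase may show no effect while the sugars are attached. Take Tuesday's denatured, deglycosylated material, with its SDS countered by nonionic detergent, and split it. Give both halves phosphatase buffer and cofactors, but give only one the enzyme. Run them side by side. If that half alone yields one band holding both bands' signal, the answer is probably yes. This behavior is thinly documented, so check that inactivated enzyme fails to reproduce it.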